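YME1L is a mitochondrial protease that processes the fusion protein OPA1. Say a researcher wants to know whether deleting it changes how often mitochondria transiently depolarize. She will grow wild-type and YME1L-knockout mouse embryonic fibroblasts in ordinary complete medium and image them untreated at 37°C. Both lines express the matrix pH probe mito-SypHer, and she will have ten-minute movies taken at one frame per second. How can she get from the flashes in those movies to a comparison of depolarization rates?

Start with how a flash enters the record. A mitochondrion briefly loses membrane potential, its matrix pH rises, and the probe brightens enough to be detected.

Let D be the number of depolarizations per cell per minute, and let c be the fraction that come with a detectable flash. In T minutes, a cell is expected to show N = c × D × T flashes. Its flash rate is therefore F = N/T = c × D.

Dividing the knockout's rate by the wild type's gives:

F(knockout)/F(wild type) = [c(knockout)/c(wild type)] × [D(knockout)/D(wild type)].

The flash ratio thus equals the depolarization ratio when c is the same in both lines. If c is also near one, each flash rate approximates the depolarization rate itself.

This condition fails in mouse embryonic fibroblasts lacking OPA1, where c falls almost to zero while D stays about normal. Cell-death inducers such as staurosporine also lower c in wild-type mouse embryonic fibroblasts. Findings differ from lab to lab, so anyone working under those conditions should record a potential dye together with pH and report both D and c for their own cells.

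Here the deleted gene is YME1L, OPA1 is still present, and the cultures are unstressed. Flash counts do track depolarizations in unstressed mouse embryonic fibroblasts that are wild type or lack YME1L. The factor involving c drops out, and the planned movies are sufficient.

1. Outline each cell and count its brief, local SypHer rises, applying one noise-based detection rule to both lines and rejecting focus shifts.
2. Divide each cell's count by ten minutes, keeping cells with no events.
3. Average those rates within each independent culture.
4. Divide the knockout mean by the wild-type mean, and estimate the uncertainty from the variation among cultures.

She should count flashes as planned and use that ratio as her estimate of relative depolarization frequency.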